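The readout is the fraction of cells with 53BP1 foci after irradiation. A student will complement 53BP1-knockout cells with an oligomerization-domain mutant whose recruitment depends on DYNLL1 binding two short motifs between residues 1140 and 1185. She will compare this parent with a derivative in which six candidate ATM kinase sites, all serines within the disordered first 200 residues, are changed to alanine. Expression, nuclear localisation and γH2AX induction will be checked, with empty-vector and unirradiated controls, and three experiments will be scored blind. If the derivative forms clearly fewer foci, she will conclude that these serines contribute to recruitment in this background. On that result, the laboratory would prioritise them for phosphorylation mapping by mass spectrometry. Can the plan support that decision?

What I would actually be scoring is whether enough detectable 53BP1 gathers at breaks to stand out from the nucleoplasm. Fewer positive cells could mean poorer recruitment, but also less protein, exclusion from the nucleus or less damage signalling. The expression, localisation and γH2AX checks cover those alternatives. Empty vector shows whether the signal belongs to the construct, the unirradiated cells show whether it depends on damage, and blind scoring protects the threshold for calling a focus.

Could the protein reach breaks and go unseen? If detection relied on an N-terminal epitope, the substitutions might weaken it. But a loss of recognition should dim the diffuse nuclear signal too, and that would show up when she checks expression and localisation.

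The more interesting risk is that the mutations break the one route this parent depends on. DYNLL1 motifs often contain a TQ, which looks like an ATM site, so a sweep of candidate sites across the whole protein could destroy binding directly and mimic a need for phosphorylation. Here, though, all six serines lie within the first 200 residues, more than 900 residues from the motifs at 1140–1185. Those motifs remain intact, as do the Tudor and ubiquitin-recognition regions further towards the C terminus. Misfolding is also a poor explanation, since a disordered segment has no stable fold to lose. If the serines influence DYNLL1-dependent assembly from a distance, that would be a real contribution to recruitment, within what she is claiming.

Could a contribution be missed? The parent may form weak foci, leaving little room for a decrease, and the fraction of positive cells could hide a modest dimming of each focus. Both would limit what I could make of a negative result. Her decision rests on a clear decrease across three experiments, which neither would create.

That leaves the possibility that the serines matter without being phosphorylated. Alanine substitution cannot distinguish this, but she claims only that the residues contribute in this background, and whether they carry phosphate is what the mass spectrometry would ask next.

The plan can support the decision. I would run it as designed and, if the derivative forms clearly fewer foci, prioritise these serines for mapping.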